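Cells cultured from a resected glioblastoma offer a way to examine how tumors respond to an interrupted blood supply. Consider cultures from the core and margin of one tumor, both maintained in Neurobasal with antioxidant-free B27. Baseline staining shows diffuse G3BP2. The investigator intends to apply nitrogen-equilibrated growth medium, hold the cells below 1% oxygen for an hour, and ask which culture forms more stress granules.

The Neurobasal base contains roughly 0.23 mM sodium pyruvate, which remains despite nitrogen equilibration and the choice of B27. Pyruvate can suppress hypoxic granules, making both cultures appear insensitive. Wash the cells into serum-free, high-glucose DMEM containing glutamine but no pyruvate about an hour before exposure, handling oxygenated controls alike. One hour of hypoxia, followed by immediate fixation, may then reveal granules in most cells. Because the evidence is slender, verify the effect in each culture by restoring 1 mM pyruvate to parallel wells.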